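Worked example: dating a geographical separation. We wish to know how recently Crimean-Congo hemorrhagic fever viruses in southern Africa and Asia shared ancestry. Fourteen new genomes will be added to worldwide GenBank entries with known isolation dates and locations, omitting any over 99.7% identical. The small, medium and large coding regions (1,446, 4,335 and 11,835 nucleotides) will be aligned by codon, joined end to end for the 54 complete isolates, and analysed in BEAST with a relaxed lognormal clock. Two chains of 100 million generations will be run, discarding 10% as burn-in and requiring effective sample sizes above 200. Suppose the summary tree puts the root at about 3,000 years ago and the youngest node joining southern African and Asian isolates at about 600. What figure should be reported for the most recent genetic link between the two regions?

Joining the three coding regions assumes that they share one genealogy. Could mixed ancestry break that assumption enough to matter? A short recombinant tract in one isolate might barely move a date, but this virus also exchanges whole segments during coinfection. Such reassortment is common, particularly for the medium segment, and nothing in this design screens for it.

The large segment supplies 11,835 of the 17,616 sites, about two thirds, while the medium supplies a quarter. If a medium segment passed between the regions recently and joined long-separated small and large segments, the combined sequences would still look distantly related. The 600-year node would then be a compromise between different histories, and could be much older than the latest link. Forcing conflicting sites onto one tree also distorts branch lengths and rates, so the 3,000-year root is affected too. Long chains and good effective sample sizes show only that the chosen model was adequately sampled.

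Each segment should be screened for recombination, cleared of recombinant sequences or tracts, checked for temporal signal and dated separately. The three trees can then be compared for their youngest well-supported node joining southern African and Asian isolates.

The 600-year figure should not be reported as the most recent link. Report the youngest of the segment-specific dates, naming the segment and giving its 95% credible interval. That date may be considerably more recent, and it cannot be recovered from the combined tree.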